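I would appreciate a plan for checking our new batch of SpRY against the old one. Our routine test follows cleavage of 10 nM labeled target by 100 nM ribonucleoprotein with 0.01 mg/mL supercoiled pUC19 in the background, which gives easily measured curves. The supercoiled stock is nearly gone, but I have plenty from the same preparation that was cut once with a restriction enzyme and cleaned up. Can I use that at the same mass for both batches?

You can, and I would keep your usual dose. The substitution that causes trouble is replacing plasmid with sheared genomic DNA, which brings much greater sequence diversity and a large supply of heterogeneous ends. At high doses, that material can abolish detectable cutting by relaxed variants. Your replacement is the same plasmid opened at one position. Its sequence content is unchanged, and it has only two ends per molecule. Linear and supercoiled forms of a plasmid can be expected to inhibit similarly, so run the routine test.

1. Load both protein batches with the same guide preparation under identical conditions.
2. Incubate each with an equimolar amount of target, without competitor, and read the active fraction from the endpoint. Record this as part of the batch comparison.
3. Prepare one mixture of target and linear pUC19, calculated to give 10 nM and 0.01 mg/mL in the final reactions. Prepare a matching mixture without plasmid.
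4. Bring the mixtures to your normal temperature and start each by adding ribonucleoprotein to 100 nM. Run old and new batches side by side, preferably in triplicate.
5. Quench aliquots on your established schedule, covering the early rise and the plateau. Separate the products and calculate the fraction of total target cleaved.
6. Fit Y = A(1 − exp(−kt)) with a free amplitude. Include a second exponential only if it is well defined.
7. Compare active fraction, rate and amplitude between batches, and accept the new one if it falls within your normal tolerances.

Write on the batch sheet that the plasmid was linearized. Direct evidence on topology is limited to one plasmid, but the old batch provides a check at no extra cost, since you can lay its curve over its previous records. Both batches face identical DNA in this run, so you do not need a new dose series to compare them.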